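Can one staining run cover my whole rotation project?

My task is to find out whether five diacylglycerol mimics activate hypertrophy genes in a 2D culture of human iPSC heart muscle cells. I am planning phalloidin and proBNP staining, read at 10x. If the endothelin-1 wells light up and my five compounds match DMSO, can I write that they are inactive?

You would need qPCR first. Protein kinase C modulators can push NPPA or NPPB to roughly two to five times the vehicle level while 10x morphology and proBNP-positive counts stay put. Bright endothelin-1 wells show only that your staining catches a powerful stimulus.

Set up extra wells for a 24-hour treatment, and measure both transcripts, because testing one can miss a response in the other. Normalize to ACTB and 18S, and compare with DMSO over separate differentiations. Until those data rule out a moderate rise, write "no change detected by imaging."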